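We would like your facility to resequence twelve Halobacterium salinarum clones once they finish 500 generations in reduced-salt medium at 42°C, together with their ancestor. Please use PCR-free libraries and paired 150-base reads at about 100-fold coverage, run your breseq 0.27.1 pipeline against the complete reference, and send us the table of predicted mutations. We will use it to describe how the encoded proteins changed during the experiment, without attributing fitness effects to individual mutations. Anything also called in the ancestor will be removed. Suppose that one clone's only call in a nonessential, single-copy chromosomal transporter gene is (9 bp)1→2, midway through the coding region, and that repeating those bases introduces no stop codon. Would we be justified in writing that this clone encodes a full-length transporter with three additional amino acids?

Nine extra bases preserve the reading frame, so with no new stop codon your sentence follows, provided those bases are all that was inserted. Random sequencing error is unlikely at 100-fold coverage, and PCR-free libraries remove most concern about amplification slippage. A single-copy gene should map cleanly, and subtracting the ancestor deals with differences that were already present.

The harder issue is that the table entry is an inference from short reads aligned to a reference. Halobacterium salinarum carries many active insertion sequences, and a number of them duplicate roughly this many bases of their target when they move. The result is two copies of a short sequence with an entire element between them. Reads entering from either side then contain the same nine bases, while reads from inside the element can map to its other copies in the genome.

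When breseq resolves both junctions and recognizes the element, it should report a mobile element insertion. That depends on the reference annotation and on resolving repeated sequence, and a complete reference guarantees neither. I would not assume that this older version always separates the two events in its summary, and unresolved junctions are listed outside the table you requested. Having only one call in the gene therefore does not exclude an insertion.

The difference would reverse your description. An element midway through the coding region would most likely truncate the transporter, and because the gene is nonessential, the clone could well survive that. You would be reporting a slightly longer protein where there was probably a knockout.

I cannot give you reliable odds, but your planned reads can settle it. A true tandem duplication fits easily within 150 bases, so many reads should contain both copies with transporter sequence on each side. Please do not write the sentence from the table alone. We will send the alignments and unassigned junctions too, and you can use it if reads span the duplication and no junction joins that site to an insertion sequence.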